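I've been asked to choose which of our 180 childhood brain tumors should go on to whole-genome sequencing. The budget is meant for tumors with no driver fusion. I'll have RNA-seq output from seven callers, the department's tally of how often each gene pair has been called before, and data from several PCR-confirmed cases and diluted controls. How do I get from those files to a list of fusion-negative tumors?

The usual route is to take three-caller agreement, filter out frequent, neighboring and weakly supported pairs, and call the empty cases negative, but that can manufacture negatives. A real fusion can look common in the tally and vanish despite agreement. I'd then spend a genome on a tumor whose driver we had already detected.

That loss is known for just one pair in a synthetic control, so I can't guess our rate. Read thresholds also sometimes remove patient drivers.

I'll therefore let known pathogenic pairs bypass the filters when two or more callers support them. Listed pairs with one caller get a separate review, and all rescues need independent confirmation. I also need to check that our commonest driver lies below the cutoff of 10% of past cases.

Unlisted drivers get no protection, so I'll run the confirmed cases and dilutions with filters off, on, and on with the exemption. Each missing fusion's frequency, spacing and reads will show what removed it.

I'll draw up the sequencing list only after those checks, using the exempted output.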